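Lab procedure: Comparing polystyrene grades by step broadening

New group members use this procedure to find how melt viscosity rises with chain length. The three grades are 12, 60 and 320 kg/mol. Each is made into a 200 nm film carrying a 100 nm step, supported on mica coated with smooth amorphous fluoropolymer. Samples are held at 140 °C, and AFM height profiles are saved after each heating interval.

The coating speeds up long chains more than short ones, so ordinary no-slip fits will flatten the viscosity trend.

1. Assign each grade its own slip length. Divide molar mass by 104 g/mol to get N, then calculate b_ideal = aN[1 + (N/Ne)²], b* = aNe/n and b = 1/(1/b_ideal + 1/b*). Take a = 0.3 nm per monomer, Ne = 517 monomers between entanglements and n = 0.45 adsorbed chains per chain cross-section. These constants belong together, so do not substitute a textbook Ne. The grades give about 33, 180 and 340 nm. Only the shortest lies in the tens of nanometres. Beyond roughly 100 kg/mol, b settles at 300–350 nm, a scale set by aNe. This is far below dewetting values, probably because gentle flow leaves some chains adsorbed, yet it exceeds our film thickness.

2. Shorten each no-slip heating time by the factor F ≈ 1 + 3b/h₀. Base plus half the step gives h₀ = 250 nm, so F is roughly 1.4, 3.2 and 5.1. Uncorrected viscosities would be too low by these factors. The estimate works best for shallow steps.

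3. Heat a duplicate of each film on bare silicon at the same time, since one profile cannot distinguish slip from low viscosity. Solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] numerically with b = 0 and fit v, the surface tension divided by viscosity. Compare grades using these viscosities.

4. Lock v and the measured thicknesses when fitting the coated sample, leaving b as the only unknown.

5. Test the model by overlaying profiles against x/t^(1/4) and checking that b holds at another thickness. The equation assumes small b/h, so large values may read up to about 30% low. Persistent failure to overlay calls for considering a strong-slip model.

6. Calibrate afresh for other polymers or coatings, because these constants describe one pairing. Expect the plateau to fail in fast flow, when the pressure gradient times the radius of gyration to the fourth power approaches kT.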